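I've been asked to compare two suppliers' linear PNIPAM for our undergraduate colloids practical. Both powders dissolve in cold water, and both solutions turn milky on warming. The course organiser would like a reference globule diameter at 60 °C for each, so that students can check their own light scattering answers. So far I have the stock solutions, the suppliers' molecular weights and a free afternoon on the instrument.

Will everyone who reaches 60 °C get the same diameter? I doubt it, because nothing crosslinks these chains. Quicker passage through the transition gives smaller globules, possibly because more nucleate, and in water the difference persists. Students who creep upwards would overshoot my reference however patiently they waited. So I need to specify the heating rate as part of the answer.

I'll match the concentrations first, since stronger solutions give bigger globules. After five readings at 25 °C, I'll send each sample directly to 60 °C at no less than 10 °C/min, noting what the liquid really achieves. I'll give it half a minute, longer if it drifts, and read five more times. Three cycles, with recovery checked at 25 °C, will show whether it repeats.

The transition deserves its own run, in single degrees from 30 to 36 °C, then 38, 40 and 60 °C. That endpoint won't be my reference.

The handout will list rate, concentration, weighting and time since heating. It must also specify pure water, because saline can keep the globules clumping for hours.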